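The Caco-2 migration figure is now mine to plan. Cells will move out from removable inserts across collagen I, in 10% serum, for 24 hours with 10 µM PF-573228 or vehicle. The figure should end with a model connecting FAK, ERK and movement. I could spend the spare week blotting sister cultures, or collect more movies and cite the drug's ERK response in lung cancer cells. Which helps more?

Borrowing that response means inferring a hidden step from a shared outward result. But branching, self-correcting pathways can reach the same behavior through opposite internal changes, so matching behavior doesn't establish matching signals.

Here the shared result would be slower closure, which accompanies reduced phospho-ERK in H1688 lung cells. I would draw a downward arrow beside ERK, and no number of movies could tell me it was backwards.

It may well be. Caco-2 cells can answer this drug with higher phospho-ERK inside an hour, lasting through 24 hours, while FAK phosphorylation and migration both decline. Published directions differ, for untested reasons, and our insert cultures need checking too.

The week goes to blots. I'll collect treated and vehicle cultures at one and 24 hours, confirm that pY397/total FAK falls, and draw the ERK arrow only after a two-sided comparison of phospho/total ERK.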